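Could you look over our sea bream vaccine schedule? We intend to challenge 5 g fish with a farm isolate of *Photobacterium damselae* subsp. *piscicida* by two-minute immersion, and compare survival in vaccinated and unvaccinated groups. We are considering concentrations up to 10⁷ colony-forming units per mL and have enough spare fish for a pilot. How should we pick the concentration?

Use your first spare fish to learn whether the bath gets bacteria inside them. In small yellowtail kingfish, this organism kills readily when injected but passes poorly through skin and mucus. Two-minute baths leave survival relatively high, without a consistent dose response between 10⁴ and 10⁷ colony-forming units per mL. A tail cut makes deaths depend on dose. That benefit is known for one isolate in 10 g kingfish, so your bream need their own check.

1. Obtain ethical approval for a pilot that includes wounding.
2. Anesthetize two small groups of unvaccinated bream in the same way. Give each fish in one group a single 1–2 mm scalpel cut on the tail.
3. Immerse both groups for two minutes at your top concentration, and house them separately.
4. Record disease and confirm it by culture.

Should the intact bream develop enough disease for your vaccine comparison, use the plain bath. Should only the wounded bream do so, entry is your limit, and you should titrate in cut, unvaccinated fish from the trial cohort and cut both arms for the main challenge.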